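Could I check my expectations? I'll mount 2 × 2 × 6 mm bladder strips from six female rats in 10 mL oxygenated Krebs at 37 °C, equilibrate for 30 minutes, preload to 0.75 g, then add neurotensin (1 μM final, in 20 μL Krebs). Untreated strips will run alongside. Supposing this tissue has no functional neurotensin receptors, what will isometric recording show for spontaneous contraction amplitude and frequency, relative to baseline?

Spontaneous contractions in a bladder strip come from the detrusor's own electrical activity and calcium entry, and the transducer simply reports the resulting force. Neurotensin would alter that by binding receptors on the muscle or neighbouring cells, so without functional receptors it has no expected route to act. Could the addition itself do anything? You're putting 20 μL of Krebs into 10 mL of Krebs, a 0.2% volume change, which is too little to shift temperature or composition appreciably.

Then there's the stretch. Tension relaxes after preloading, and rhythmic activity can take a while to settle, so take your baseline once the trace is steady at 0.75 g. Any slow drift after that should appear in the untreated strips too.

So I'd expect amplitude and frequency both to stay at about 100% of baseline, with ordinary fluctuation and no rise in tone linked to the dose. The treated strips should carry on contracting as before, and across the six rats they should track their untreated partners.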